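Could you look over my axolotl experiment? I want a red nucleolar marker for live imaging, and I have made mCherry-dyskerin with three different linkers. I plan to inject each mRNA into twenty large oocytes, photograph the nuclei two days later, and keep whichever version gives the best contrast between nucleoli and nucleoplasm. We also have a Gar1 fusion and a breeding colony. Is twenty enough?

Change the stage first, because all three linkers could look useless. Your marker must enter finished nucleoli, where old dyskerin probably holds the sites and seldom leaves. In Xenopus oocytes, dyskerin and Nop10 show no detectable accumulation although their partners Gar1 and Nhp2 do. Dyskerin does accumulate in embryos, which build new nucleoli.

Inject fertilized eggs, include Gar1 as a control, and rank the linkers after gastrulation by background-corrected nucleolar-to-nucleoplasmic ratio. The frog evidence is slim and may not transfer, so try one construct in axolotl oocytes too.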